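Seeing equal gut levels of the immune signal IL-18 in normal mice and mice with an overactive immune sensor, you might declare the mutation inert. But gut microbes induce that signal in both, probably covering the difference. In germ-free animals, it can appear. Whenever the surroundings already deliver a stimulus, another source of it looks unimportant.

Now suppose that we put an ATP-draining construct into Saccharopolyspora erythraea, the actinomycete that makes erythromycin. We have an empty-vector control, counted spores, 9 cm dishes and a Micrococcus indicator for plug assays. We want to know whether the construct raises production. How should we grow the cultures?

Here too the environment could deliver our stimulus and lift the baseline. The construct is our mutation, and competition for food stands in for the microbes. We risk a false negative.

In the related Streptomyces, dense plating can switch on the control's antibiotics, probably through starvation. Results differ among laboratories, so for our organism this is a suspicion to test. We can't remove hunger as we can microbes, but we can postpone it. Start at about 10³ spores per plate, include 10⁴ and 10⁵, and hold the agar at 20 mL. Compare strains where both grow reliably and the control's zones are small. If the zones still match, examine extracts by LC-MS before calling the construct ineffective.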